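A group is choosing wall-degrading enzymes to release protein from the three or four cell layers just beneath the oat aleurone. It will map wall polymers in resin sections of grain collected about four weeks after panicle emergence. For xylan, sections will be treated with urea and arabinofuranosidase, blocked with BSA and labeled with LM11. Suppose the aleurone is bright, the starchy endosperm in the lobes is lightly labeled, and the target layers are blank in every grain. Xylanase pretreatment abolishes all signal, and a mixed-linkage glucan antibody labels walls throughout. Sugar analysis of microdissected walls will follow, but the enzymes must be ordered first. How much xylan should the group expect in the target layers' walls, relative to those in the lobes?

The target layers are blank in every grain, while the aleurone and lobes label in the same sections. That makes failed antibody or erratic processing unlikely. Xylanase abolishes the signal, so the visible label is xylan, but this control says nothing about walls that gave no signal. The glucan labeling shows that the target walls are present and exposed at the section surface.

Reading brightness as abundance requires the xylan backbone to be equally accessible everywhere. Arabinofuranosidase addresses arabinose side chains, the obvious obstacle in arabinoxylan-rich walls such as those of wheat endosperm. Oat endosperm walls are instead dominated by mixed-linkage glucan, and those just beneath the aleurone are typically especially thick. Urea may loosen that matrix, but neither treatment digests it, and extraction from resin is likely to be limited.

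By four weeks after panicle emergence, plenty of glucan should have been deposited. A modest amount of xylan could thus label faintly in the thinner lobe walls and vanish where more glucan surrounds it. Such masking would follow anatomy, so it would repeat in every grain just as a real absence would.

Could these cells simply lack xylan? Late deposition is possible, but the tissues on both sides already contain it, and the step from light labeling to none is small. Unusually resistant substitution would also hide xylan without removing it. Conversely, nothing here supports aleurone-like abundance, and extra glucan could dilute xylan's share of the wall mass.

The group should expect roughly as much xylan in the target walls as in those of the lobes, a minor but real component, and order xylanase alongside the main glucanase. The one check I would make is lichenase pretreatment of an adjacent section before LM11, which should reveal labeling if glucan is the mask. I am fairly confident that xylan is present, but only moderately sure of near parity until the sugars are measured.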